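Cocoa butter with no α crystals detectable by X-ray diffraction can seem rich in them by NMR. The usual fit allows each crystal class one decay shape. The shape for the more stable crystals is probably too rigid, so their leftover signal gets counted as α.

Software that identifies bacteria from several stretches of one gene has a similar weakness. It assumes that the stretches amplify equally, and explains surplus reads by adding candidate organisms. In both cases, an error in what was assumed reappears in what was estimated.

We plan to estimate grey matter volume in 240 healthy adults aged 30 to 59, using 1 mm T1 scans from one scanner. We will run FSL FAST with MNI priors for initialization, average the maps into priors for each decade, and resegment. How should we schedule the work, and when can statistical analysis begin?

The schedule depends on a first pass that takes its starting anatomy from other people. A fit can settle around a poor start and still look convincing. Here the MNI maps correspond to the rigid decay shape or the equal amplification, and the tissue labels take up the error, apparently as too much white matter and too little grey. Averaging preserves an error common to all scans, so the final volumes would inherit some of it. Although the MNI maps are released after initialization, unlike those other assumptions, that is no protection.

Schedule the statistics after these steps:

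1. Segment each bias-corrected, extracted brain in native space without priors.
2. Build a template for each decade, warp the partial volume maps to it, and average each tissue separately.
3. Register these priors to each participant and resegment with `-A`, `-a` and `-P`, so that they act in both initialization and final classification.
4. Compare held-out scans with manual labels, scoring grey and white matter separately.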